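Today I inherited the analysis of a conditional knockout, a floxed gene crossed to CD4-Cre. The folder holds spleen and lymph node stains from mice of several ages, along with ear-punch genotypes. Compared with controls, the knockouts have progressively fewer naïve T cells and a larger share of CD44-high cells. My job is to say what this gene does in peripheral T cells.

My first thought is that the gene holds back memory differentiation. But that assumes the CD44-high cells lack it, and ear punches only tell me what the mice inherited. If deletion handicaps T cells, the handful that Cre missed will have room to expand, gaining CD44 as they go. I should suspect that first.

Would virtual memory markers settle it? No, escapees can carry them too. Would using young mice avoid it? No, replacement can come early, even with unremarkable CD44 frequencies.

So I need DNA from six sorted populations: naïve, CD62L+CD44+ and CD62L−CD44+, each from CD4 and CD8 cells. I'll test for floxed and deleted alleles in both young and aged animals. Mixed samples get floxed-exon qPCR, normalized to an unaffected locus and Cre-negative floxed cells, giving r = 2^(−ΔΔCt). I'll discount a fraction r of cells if the gene is hemizygous, and otherwise between r and min(2r, 1).

An intact gene would mean that mutants were lost and replaced. Complete deletion would leave altered differentiation or homeostatic expansion of mutants open. For now, I'll write only "CD44-high."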